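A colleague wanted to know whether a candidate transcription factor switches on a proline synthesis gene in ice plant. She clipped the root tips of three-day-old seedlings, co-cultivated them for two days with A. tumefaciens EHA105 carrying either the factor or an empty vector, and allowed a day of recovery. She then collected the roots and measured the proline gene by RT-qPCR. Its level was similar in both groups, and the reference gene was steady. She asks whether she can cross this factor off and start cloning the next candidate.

She should keep the candidate, because the tissue she measured may never have expressed it. EHA105 drives transient expression mainly in the cotyledons of young ice plants, and their roots show none by GUS staining. Clipping the root tip makes more seedlings express a transgene, but the expression appears far from the cut. Her two root samples could therefore match whether or not the factor regulates the gene.

She should repeat the infection as before, then cut off, blot and freeze only the cotyledons after the recovery day. Using whole seedlings would probably dilute any response. Before comparing the proline gene between groups, she should confirm the factor's own transcript in that cDNA, with a plant reference, a no-RT control and a plasmid control. Since the organ pattern rests on limited staining evidence, she should also stain a parallel batch carrying intron-containing GUS.

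Even then, a flat result needs cautious reading. Only a small share of cotyledon cells may express the factor, and the remaining cells could mask a modest response.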